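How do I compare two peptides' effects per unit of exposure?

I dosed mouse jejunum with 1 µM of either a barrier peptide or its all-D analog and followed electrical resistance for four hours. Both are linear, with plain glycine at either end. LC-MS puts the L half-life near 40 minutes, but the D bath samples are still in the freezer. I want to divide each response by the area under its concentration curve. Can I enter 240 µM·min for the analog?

That could be more than double the real exposure, making the analog look too weak. It assumes no degradation, but glycine has no handedness, and the mucosa can clip it from a free end even beside a D-residue.

For now, give the analog twice the L half-life, or 80 minutes, and use:

AUC = C₀ × (half-life/0.693) × [1 − 2^(−t/half-life)].

You get about 100 µM·min, against 57 for the L form. Trying 40 and 160 minutes brackets the analog between roughly 57 and 150.

Treat this as a placeholder, since the evidence is sparse and labs disagree. Check it by running your frozen samples with standards down to 10 nM. Regress ln(concentration) on time and use −0.693/slope as the half-life. If the plot bends, integrate the measured concentrations directly.

Search for fragments missing either terminal glycine or both, because the analog's main product may differ. Before ranking the peptides, test those products together with the parent. Fragments in large excess can inhibit a parent's effect, though they may not matter at your levels.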